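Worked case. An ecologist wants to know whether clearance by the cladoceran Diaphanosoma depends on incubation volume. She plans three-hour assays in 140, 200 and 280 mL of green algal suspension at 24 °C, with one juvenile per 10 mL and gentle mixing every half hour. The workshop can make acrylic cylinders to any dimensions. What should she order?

Crowding in the smallest vessel is the obvious concern, but every animal has 10 mL in every treatment. Less obviously, a container can be enlarged upward, outward or both, and each choice offers its occupants a differently proportioned space. Where the measurement depends on how they move, a response to those proportions can pass for a response to size.

In Daphnia and Moina, deepening at a fixed diameter lowers clearance, whereas widening at a fixed depth generally raises it. Tall water slows their average swimming, probably through extra climbing and resting. If Diaphanosoma behaves similarly, which needs checking, the ecologist could obtain a falling or a rising volume curve merely by her choice of cylinders.

She should therefore treat water depth divided by internal diameter, r, as a variable that can change grazing, and hold it fixed. For volume V in millilitres, the diameter in centimetres is D = (4V/(πr))^(1/3), and the depth is rD. At r = 0.5, she needs diameters of 7.1, 8.0 and 8.9 cm, filled to about 3.5, 4.0 and 4.5 cm. Because absolute depth still varies and this scaling is unproven, she should order a second series at r = 0.8, allow six grazed vessels and six grazer-free controls per geometry, and test for an interaction between volume and ratio.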